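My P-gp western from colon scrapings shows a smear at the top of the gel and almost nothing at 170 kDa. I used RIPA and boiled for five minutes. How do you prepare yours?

The boiling is the likeliest culprit, because P-gp aggregates when heated and sticks at the top of the gel. RIPA is fine. This is how I'd prepare it.

1. Scrape the mucosa on ice and homogenize in cold RIPA with fresh protease inhibitors, about 1 mL per 100 mg. Leave it on ice for 30 minutes.
2. Sonicate briefly to shear DNA, then spin at 14,000 g for 15 minutes at 4 C, avoiding the mucus when you collect the supernatant.
3. Add Laemmli buffer to a final 2% SDS and 50 to 100 mM DTT, and warm at 37 C for 20 to 30 minutes.
4. Run 20 to 40 µg on a 7.5% or gradient gel.
5. Wet transfer to PVDF overnight at 30 V in the cold, with 10% methanol and up to 0.05% SDS.

Start from unboiled lysate or fresh tissue, since the aggregates rarely redissolve. Running the same lysate boiled and unboiled, beside a positive control such as Caco-2, will settle it in one blot. Expect a broad band around 150 to 180 kDa because of glycosylation.

If the smear persists and the lysate is stringy, suspect DNA or mucus, so add Benzonase and load less. If the band is clean but faint, enrich membranes from a detergent-free, cleared homogenate at 100,000 g for an hour.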